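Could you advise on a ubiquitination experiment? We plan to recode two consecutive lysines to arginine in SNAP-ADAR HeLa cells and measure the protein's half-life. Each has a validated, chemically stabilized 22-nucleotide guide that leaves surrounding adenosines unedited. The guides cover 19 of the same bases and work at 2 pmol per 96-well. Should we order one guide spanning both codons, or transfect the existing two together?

Bystander editing is the usual fear in a lysine-rich stretch, but your guides already spare the surrounding adenosines. I would think more about having two reagents that need the same place.

Sharing a place is costly when an occupant stays there. If each visitor makes a lasting change and departs, both can do their work in turn. Resistance to degradation tells you how long a reagent survives, which is a different matter from how long it stays bound.

Your guides probably visit the transcript briefly, leaving inosine behind. Treating them as permanent occupants would exaggerate their competition, and you would trade two working reagents for an untested one.

Overlapping SNAP-ADAR guides need not compete, so start with both in one mix, at 2 pmol each. Direct evidence is limited to one pair, so also run each with a non-overlapping, enzyme-recruiting partner at the same total dose. For the half-life assay, transfect again at 48 hours and begin near 72, adjusting for how quickly the old protein disappears. Consider a spanning guide only if editing drops specifically in the overlapping pair.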